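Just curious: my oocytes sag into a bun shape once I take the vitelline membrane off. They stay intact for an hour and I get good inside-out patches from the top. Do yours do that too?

I don't have oocytes of my own, but yes, that's completely normal. The vitelline membrane provides most of the mechanical support, so without it the oocyte slumps under its own weight. If yours last an hour and give good patches, there's nothing to change.

Just keep them submerged and avoid moving them once they've settled, since peeled oocytes burst at an air surface and tear easily after sticking to the dish.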